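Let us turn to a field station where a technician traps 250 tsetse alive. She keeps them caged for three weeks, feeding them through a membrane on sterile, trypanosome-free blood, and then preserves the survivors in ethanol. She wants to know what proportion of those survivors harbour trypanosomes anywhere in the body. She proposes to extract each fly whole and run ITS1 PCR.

With flies killed at capture, we would extract only the head and proboscis, because DNA from swallowed trypanosomes reportedly clears from there in a day but stays in the abdomen for up to eight. Now look at her feeding schedule. These flies have had only clean blood for three weeks, comfortably beyond that approximate window. An abdominal signal therefore points to a persisting infection, which she wants to count. She should extract whole flies as planned and divide the positives by the number successfully tested.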